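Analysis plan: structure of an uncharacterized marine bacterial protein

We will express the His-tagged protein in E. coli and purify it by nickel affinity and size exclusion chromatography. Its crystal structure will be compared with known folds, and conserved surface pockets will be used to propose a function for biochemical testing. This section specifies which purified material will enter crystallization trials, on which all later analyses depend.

Each resolved peak will be concentrated separately and screened immediately, regardless of size. Selecting only the largest could miss the crystals, since another bacterial protein is described as crystallizing solely from its initially minor dimer. Refrigeration reportedly increases that dimer while impairing crystallization, so peak growth will not count as improvement. If dimer proves necessary, a small portion held for three days at 4 °C will be separated and promptly tested against fresh dimer at matching concentration and conditions. We will scale up ageing only if it crystallizes equally well, and will otherwise purify anew.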